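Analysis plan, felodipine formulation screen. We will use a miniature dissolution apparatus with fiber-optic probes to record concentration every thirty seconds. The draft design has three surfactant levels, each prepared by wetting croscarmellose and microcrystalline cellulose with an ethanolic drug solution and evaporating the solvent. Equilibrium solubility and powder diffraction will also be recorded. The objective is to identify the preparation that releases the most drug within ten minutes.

Load the drug onto croscarmellose alone, and add the cellulose only after drying. Cellulose present during evaporation can slow or speed release, an effect that varying surfactant alone cannot reveal. At each surfactant level, compare this preparation with a dry blend and with the identical composition dried together, matching granule sieve fractions. Rank them by percentage dissolved at ten minutes, since high solubility and low crystallinity do not guarantee rapid release. Support for adding cellulose last comes from ezetimibe, and laboratories disagree, so these controls will decide the route for felodipine.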